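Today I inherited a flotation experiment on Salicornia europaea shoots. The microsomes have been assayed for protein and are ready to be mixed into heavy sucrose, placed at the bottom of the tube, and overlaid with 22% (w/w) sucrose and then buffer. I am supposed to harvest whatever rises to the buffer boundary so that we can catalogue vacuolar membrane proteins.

Vesicles only rise through liquid denser than themselves. This overlay is about 1.09 g/mL, whereas tonoplast from the related S. bigelovii is estimated at 1.11–1.13. If mine is similar, most will stay underneath. That figure comes from one species, so I will check by spinning an aliquot on continuous 20–45% sucrose for 14 hours at 100,000 × g and 4°C. V-ATPase blots and refractometry will locate the peak. I can then float the vesicles through a slightly denser layer and catch them beneath a slightly lighter one.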